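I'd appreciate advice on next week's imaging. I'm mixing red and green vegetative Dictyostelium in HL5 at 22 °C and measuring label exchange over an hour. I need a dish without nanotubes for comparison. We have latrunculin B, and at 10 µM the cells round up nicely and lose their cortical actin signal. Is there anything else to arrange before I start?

A quick subtraction would treat your most tube-rich dish as tube-free. Those rounded amoebae can carry around 25 times more nanotubes, possibly supported by microtubules. Latrunculin A at 5 µM permits tubes too.

Make 50 µM cytochalasin D your comparison, keeping it present throughout. Evidence is sparse, so first inspect live z-stacks of vehicle, each drug alone, and cytochalasin D plus latrunculin B, with DMSO matched. Expect abundant tubes with latrunculin B alone and none wherever cytochalasin is present. Then report vehicle minus cytochalasin as cytochalasin-sensitive exchange.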